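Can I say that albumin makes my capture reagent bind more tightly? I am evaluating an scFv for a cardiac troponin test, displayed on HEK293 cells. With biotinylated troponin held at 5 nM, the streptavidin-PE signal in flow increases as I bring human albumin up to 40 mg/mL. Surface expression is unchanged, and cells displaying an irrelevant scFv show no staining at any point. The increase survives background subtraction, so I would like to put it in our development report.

You cannot claim tighter binding yet. At 40 mg/mL, albumin is about 600 µM, where it can enhance the readout of target binders generally. The enhancement requires target binding, so your irrelevant scFv would miss it and subtraction would leave it intact.

Repeat every albumin dilution with cells displaying an unrelated troponin binder, preferably a different scaffold. Neither that protein nor the display tag should bind albumin. Retain your negative control too. The effect rests on limited bacterial-display observations and its cause is unknown, so this reference is your test of whether HEK293 cells behave similarly.

For each binder, remove background, normalize to expression and calculate the fold change from zero albumin. Divide your scFv's fold change by the reference's. A result around one supports reporting retained binding. A substantially smaller result suggests partial competition, even though your raw signal increased. Treat this unvalidated ratio cautiously, because it assumes equal proportional gains. Matching occupancy and adding a second reference will help.

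An affinity claim needs kinetics or full troponin titrations with and without albumin, each fitted to its own maximum.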